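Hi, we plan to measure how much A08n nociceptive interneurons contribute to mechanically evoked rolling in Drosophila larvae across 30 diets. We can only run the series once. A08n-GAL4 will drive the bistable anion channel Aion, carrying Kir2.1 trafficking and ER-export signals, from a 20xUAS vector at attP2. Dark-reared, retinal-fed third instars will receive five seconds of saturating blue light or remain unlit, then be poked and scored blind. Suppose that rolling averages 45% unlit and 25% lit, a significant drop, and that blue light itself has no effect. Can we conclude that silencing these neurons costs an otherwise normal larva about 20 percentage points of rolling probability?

Your comparison measures what the flash does to a larva already expressing Aion. Blind scoring and the absence of a blue light effect remove two obvious artefacts, and Aion's long open state should comfortably cover a prompt poke. Chloride channels can excite some neurons, but reduced rolling is what you would expect from inhibiting A08n.

To extend the result to an otherwise normal larva, though, the unlit animals must roll normally. That is reasonable when an opsin is inert until illuminated and modestly expressed. Your construct combines 20xUAS with signals that increase surface delivery, so even a small dark conductance per channel could add up to a meaningful shunt throughout development. A bistable channel also accumulates activation from dim light, including the light used for handling and scoring. Dark rearing limits stray activation, but does nothing about leak or the burden of expression. I don't know that this construct disturbs A08n in the dark, but none of your stated comparisons would reveal it.

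The difference could be large. If normal larvae roll 45% of the time, your reading holds. If they roll 65% of the time, the same data could mean that half of a 40-point effect was already present before the flash. Developmental compensation could distort it in other ways, and since diet may alter expression or excitability, the error needn't be constant across your series. Omitting retinal wouldn't settle this, because the protein is still made and some diets may supply chromophore precursors.

As designed, you could conclude that light lowers rolling by about 20 points in Aion larvae, but applying that figure to normal larvae risks misstating the neurons' contribution. Since you only get one run, include background-matched, retinal-fed, driver-only larvae on every diet, handled alongside the unlit group. Make the stronger claim only if those baselines agree within a margin that is small relative to 20 points.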